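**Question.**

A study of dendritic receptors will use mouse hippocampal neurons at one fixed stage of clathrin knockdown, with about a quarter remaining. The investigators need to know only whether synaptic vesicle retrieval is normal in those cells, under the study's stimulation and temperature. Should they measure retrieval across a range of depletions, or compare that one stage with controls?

**Model answer.** A function is being judged after partial loss of a protein, and spare capacity can hide such a loss. Trypanosomes, for instance, keep growing with most of their mitochondrial ATPase gone. Likewise, retrieval can persist at a quarter of normal clathrin, when transferrin uptake is largely blocked, and fail at an eighth. Reports are mixed, so anyone claiming independence should check retrieval against residual protein.

But a reserve misleads only when normal function is taken to mean that the protein is unnecessary. These investigators ask whether retrieval works in their cells, and retrieval sustained by leftover clathrin is still working. They should compare the one stage with matched controls, under the study's conditions, and report the rates for that depletion.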